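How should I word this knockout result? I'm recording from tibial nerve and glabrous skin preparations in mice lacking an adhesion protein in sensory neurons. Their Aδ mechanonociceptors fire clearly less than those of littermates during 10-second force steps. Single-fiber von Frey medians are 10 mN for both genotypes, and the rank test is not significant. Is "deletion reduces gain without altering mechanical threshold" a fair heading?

Those data can't support it. If the filament below 10 mN is 6 mN, a fiber could go from 6.2 to 9.8 mN without changing its score. For now, write that evoked firing fell and filaments detected no threshold change, leaving a threshold effect unresolved.

To resolve it, center a feedback-controlled probe on the most sensitive spot and apply a continuous ramp. Try 0 to 100 mN across 10 seconds, slow it if pilot fibers fire immediately, and use one rate and tip for both genotypes. **Threshold is the measured force at the first evoked spike.** Score nonresponders as above the maximum, and keep filament values separate.

Your heading requires a confidence interval on the genotype ratio that excludes a meaningful shift. A slope difference should also survive when you plot step firing against force minus each fiber's threshold.

Meanwhile, each fiber's lowest effective step offers a rough check in your existing files. The evidence that ramps catch more than filaments is indirect, so it is worth collecting both from each new fiber.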